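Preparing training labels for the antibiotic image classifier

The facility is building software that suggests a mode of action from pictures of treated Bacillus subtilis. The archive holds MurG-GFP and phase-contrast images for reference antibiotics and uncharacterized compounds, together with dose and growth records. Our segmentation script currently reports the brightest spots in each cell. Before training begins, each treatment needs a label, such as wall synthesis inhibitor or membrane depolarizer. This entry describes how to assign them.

Never assign a wall synthesis label from bright spots alone. Depolarization gathers the fluid domains occupied by MurG into large membrane foci, and lipid II binders also produce large foci. A classifier trained on that feature would confuse the two.

1. Accept only treatments that reduced exponential growth by 50–70% without lysis and began near an OD600 of 0.3. The native pattern depends on growth phase.
2. Require untreated, valinomycin, vancomycin and nisin references. Valinomycin needs high potassium, so start near 10 µg/mL with 300 mM KCl and include a matching medium control.
3. Keep the 10-minute and 30-minute images separate, because small foci dwindle under valinomycin. Remove cells that have lost phase density, since lysis distorts the pattern.
4. Annotate large foci, small foci and cytosolic signal as three separate features. This step matters most. Set the detection threshold so that it finds the small foci in untreated cells, because scaling to the brightest spot can erase them.
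5. Assign a provisional pattern from the remaining signal. Persisting small foci resemble valinomycin, their loss resembles vancomycin, and added cytosolic fluorescence resembles nisin.
6. Compare with DiIC12 staining. Similar clustering supports the idea that MurG is following fluid domains.
7. Assign the depolarizer label using both DiSC3(5) and GFP-MinD. Compounds can interfere with the dye, and MinD responds to some non-depolarizing drugs.
8. Assign the wall inhibitor label when two GFP-MreB frames taken 30 seconds apart overlap completely. Consider only unclustered, membrane-bound MreB, because membrane-active drugs can produce static clusters. Allow both labels together, as nisin requires.

Where these assays disagree with the MurG pattern, let steps 7 and 8 decide, because they are more specific. The patterns are qualitative and derive from one drug per class, with an inducible fusion in rich medium at 30°C. Check them with fresh references before including other ionophores, media or species.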